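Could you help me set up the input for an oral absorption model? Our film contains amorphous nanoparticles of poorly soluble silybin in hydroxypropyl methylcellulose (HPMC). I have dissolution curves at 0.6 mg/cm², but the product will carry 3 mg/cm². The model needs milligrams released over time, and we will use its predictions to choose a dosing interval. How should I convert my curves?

Released mass does not always rise with loading, and it can fall. In HPMC films of amorphous curcumin–chitosan nanoparticles, five times the loading can release less than half the mass. Silybin may behave differently, but you can trust neither a multiplied curve nor an unchanged one as a worst case. Obtain the input directly.

1. Run films at 3 and 0.6 mg/cm² together. At each time, calculate cumulative mass as concentration times vessel volume, plus the drug removed in earlier samples. Compare mass and percentage.

2. If release collapses, repeat both loadings under verified sink conditions. Assay filtered medium, unfiltered medium and extracted spent film.

3. If the collapse disappears, or the missing drug is in the medium as solids, fix the assay before modeling.

4. If the drug stays in the film, try hydroxypropyl starch first and measure again. It restores release for the curcumin particles, where a plasticizer swap or small polymer additions do not, but it is unproven for yours.

Keep HPMC if its release is adequate, and choose the interval using only the curve measured at 3 mg/cm² in your final matrix.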